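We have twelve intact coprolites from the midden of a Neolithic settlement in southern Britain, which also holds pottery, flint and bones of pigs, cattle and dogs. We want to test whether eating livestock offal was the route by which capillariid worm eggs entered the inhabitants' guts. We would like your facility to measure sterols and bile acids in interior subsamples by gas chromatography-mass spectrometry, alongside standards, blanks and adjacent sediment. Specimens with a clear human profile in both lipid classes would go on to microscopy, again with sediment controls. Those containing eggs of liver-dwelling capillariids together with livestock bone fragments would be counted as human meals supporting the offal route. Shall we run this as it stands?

Your interpretation depends first on who produced each specimen. Interior sampling and adjacent sediment address lipids and eggs moving in from the midden, while standards and blanks cover the laboratory. Cattle should be distinguishable by their plant-derived stanols, and pigs by hyodeoxycholic acid.

That leaves dogs. Their faecal bile acids overlap with ours, both including deoxycholic and lithocholic acids, so the distinction rests largely on dogs making little coprostanol. But faecal lipids record what was swallowed as well as what the gut made. Dogs readily eat human faeces, and a settlement midden would have offered the opportunity. Such a dog could pass human coprostanol along with compatible bile acids, so one meal could mislead both tests. Its own cholesterol might give it away as a mixture, but that depends on the proportions eaten. Your controls would not help, because the material would really be inside the coprolite.

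Could this be too rare to matter? The bone fragments are meant to identify the meal, but requiring them also selects for animals that crunch and swallow bone. Intactness may select in the same direction, since digested bone supplies the calcium phosphate that helps dog droppings survive. Your criteria could therefore concentrate any misidentified dogs, and with twelve specimens, one or two could supply your whole positive result.

The eggs cannot settle it either. Eggs of liver-dwelling capillariids can pass through whichever animal eats infected liver, and a dog could get them from discarded offal or a rodent. A scavenging dog could thus meet every criterion without any inhabitant having eaten offal. I cannot say that this happened, but your design would not reliably tell it from the result you are seeking.

I would therefore keep the lipid analysis and microscopy, with one change. Before extraction, reserve a clean interior portion of each specimen, and have the candidates tested by ancient DNA sequencing for host and gut microbial origin. Substantial dog DNA should exclude a specimen even if human DNA is also present, and those with inadequate preservation should remain of uncertain origin. Count only independently supported human specimens as evidence for the offal route.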